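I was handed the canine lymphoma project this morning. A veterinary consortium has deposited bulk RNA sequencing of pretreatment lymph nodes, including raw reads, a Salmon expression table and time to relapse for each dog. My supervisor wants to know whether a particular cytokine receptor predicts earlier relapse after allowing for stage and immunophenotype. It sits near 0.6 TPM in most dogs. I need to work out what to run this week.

That means few reads, so the dogs' ranking could depend on the pipeline, which one table cannot reveal. I don't know how much this matters in dogs, so I'll check. I'll declare Salmon primary now and requantify with STAR and RSEM. For dogs in both, I'll calculate correlations and median-split agreement, standardize each set of log values as (x − mean)/SD, and fit identical Cox models. My supervisor gets the agreement and both hazard ratios with intervals. If their conclusions conflict, Salmon stays primary and I label the finding processing-sensitive.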